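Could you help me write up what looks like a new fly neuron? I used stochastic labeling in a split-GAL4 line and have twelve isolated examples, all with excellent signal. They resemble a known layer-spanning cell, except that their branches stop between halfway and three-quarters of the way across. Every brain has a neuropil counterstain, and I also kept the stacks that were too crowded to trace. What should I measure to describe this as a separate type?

First establish whether the neuron has this shape outside your line. A driver can apparently truncate the cells it labels, and your twelve examples share one driver. More brains, or the line's full expression pattern, would carry the same error. Strong signal argues against overlooked branches but cannot show that growth was normal.

1. Divide each arbor's width by its layer's width, and locate the edges against the counterstain. Endpoints that wander without regard to anatomical boundaries are suspicious, although steady ones would not prove normality.
2. Search your crowded stacks for known cell types, and compare their coverage with the same types in other lines. If several are short only in yours, the line is implicated.
3. Give most of your effort to finding the target independently. Use another driver, preferably sharing neither hemidriver, with your present reporter and protocol. An electron microscopy reconstruction from another genotype also works. Match the cell by soma, tract and other arbors, since selecting by width would assume the answer.
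4. If that source shows the same partial arbor, accept it. If the cell spans the layer there, use the full extent, and consider that you may have the known type. If you find no match, describe the coverage as specific to your line and possibly underestimated, and run any model with both extents.
5. State the number of lines beside the number of cells. Call a form seen in one line putative. A short arbor alone should not define a type, and elaborate projections to different targets would be better evidence. Rarity may only reflect stochastic labeling.

Your cell may well be normal, as many neurons occupy part of a layer. The evidence for truncation is thin and qualitative, and toxicity is an untested explanation. Nobody knows how common or how large the loss is, so measure it through steps 2 and 3.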